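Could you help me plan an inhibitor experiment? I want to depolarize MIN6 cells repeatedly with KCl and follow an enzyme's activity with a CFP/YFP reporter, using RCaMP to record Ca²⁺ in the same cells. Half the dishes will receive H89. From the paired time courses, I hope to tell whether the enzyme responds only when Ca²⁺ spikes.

Include the high-affinity indicator YC-Nano50 from the start. In KCl-pulsed MIN6 cells, H89 flattens RCaMP even though spikes continue, so your current design would miss them.

Put YC-Nano50 and RCaMP together in a second set of cells, omitting the enzyme reporter because its colors are the same as YC-Nano50's. Pulse these exactly like your reporter cells, with and without H89, and confirm that both indicators respond when the drug is absent. Use the YC-Nano50 trace to decide which pulses produce spikes, and compare your enzyme's response with that record.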